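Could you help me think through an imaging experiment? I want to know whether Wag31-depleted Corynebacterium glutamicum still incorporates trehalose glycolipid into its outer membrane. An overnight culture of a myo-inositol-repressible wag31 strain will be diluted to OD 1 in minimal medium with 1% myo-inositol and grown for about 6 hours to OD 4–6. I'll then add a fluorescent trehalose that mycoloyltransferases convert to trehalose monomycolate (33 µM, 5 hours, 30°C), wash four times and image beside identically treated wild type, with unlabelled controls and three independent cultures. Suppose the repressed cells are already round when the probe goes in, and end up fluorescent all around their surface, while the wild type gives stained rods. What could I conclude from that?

I start with what makes a cell fluorescent. Mycoloyltransferases in the envelope attach a mycolate to the probe, anchoring it as a glycolipid, while unreacted probe should largely leave during four washes. The unlabelled controls account for autofluorescence.

My first worry is that the staining could be left over from envelope assembly before Wag31 ran out. But the probe arrives after six hours of repression, when the cells are already round, and older lipid is not fluorescent. For timing to explain the result, labelling would have to precede the loss of Wag31 function, and the shape shows the reverse. An older mycolate could still be transferred onto the probe, so I would not claim that every acyl chain is newly made. That transfer would nevertheless be new glycolipid formation in a depleted cell, which is what you are asking about.

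I also wonder whether repression lasts for the full eleven hours, since this organism can consume myo-inositol. Recovery would need the starting 10 g/L to fall too low to repress, followed by enough Wag31 synthesis to restore function. I would then expect emerging poles and a return towards rods. If the cells are still round at imaging, that is an unlikely explanation for staining across the population, and an endpoint blot would confirm it.

I would conclude that Wag31-depleted cells still mycoloylate the trehalose probe and incorporate the product into their surface, most plausibly the mycomembrane. Normal Wag31 levels and rod shape are therefore not required for this incorporation. I would stop short of claiming a normal rate or an intact permeability barrier. Nor does the all-round signal locate the insertion sites, because five hours allows considerable growth and lateral movement of lipid.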